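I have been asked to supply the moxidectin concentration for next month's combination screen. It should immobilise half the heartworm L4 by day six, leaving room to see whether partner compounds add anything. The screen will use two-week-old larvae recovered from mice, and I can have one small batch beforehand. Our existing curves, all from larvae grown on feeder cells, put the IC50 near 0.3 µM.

I can't hand over 0.3 µM, because it may do nothing in the screen. Cultured larvae keep moving but are stunted, and mouse-reared ones may need tens of micromolar. My advance batch must therefore cover two to three logs above the old IC50: 0.3, 3, 10, 30, 60 and 100 µM, plus matched vehicle, after a precipitation check in medium. Evidence for the gap's size is thin, so I'll run cultured larvae alongside. I'll name a screening concentration only once the mouse-reared responses fall on both sides of 50%.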